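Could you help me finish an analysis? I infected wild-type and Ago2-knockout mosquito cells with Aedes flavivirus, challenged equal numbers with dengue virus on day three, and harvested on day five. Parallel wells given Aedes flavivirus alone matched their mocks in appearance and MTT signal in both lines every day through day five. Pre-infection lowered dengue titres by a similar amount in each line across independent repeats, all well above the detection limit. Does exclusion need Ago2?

Titres like yours arise when an established infection leaves cells less able to support a newcomer. That can be true exclusion, or it can happen because the first virus injures cells that lack RNA interference. Your microscopy and MTT show both lines staying healthy right through harvest, so the ordinary comparison is appropriate.

Here is my plan:

1. For each repeat and line, calculate exclusion as log10(dengue-only titre / pre-infected titre).
2. Subtract the wild-type value from the knockout value within each repeat.
3. Report the mean difference and its 95% confidence interval, treating independent repeats as your replicates.
4. Display your existing viability readings alongside, as 100 × infected signal / mock signal.

If exclusion is clear in the knockout, conclude that Ago2 is not required for it under these conditions. The interval will show how large a partial contribution remains plausible. Keep the claim to this virus pair and your five-day schedule, since that is the period you observed. You can write this up with the data you already have.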